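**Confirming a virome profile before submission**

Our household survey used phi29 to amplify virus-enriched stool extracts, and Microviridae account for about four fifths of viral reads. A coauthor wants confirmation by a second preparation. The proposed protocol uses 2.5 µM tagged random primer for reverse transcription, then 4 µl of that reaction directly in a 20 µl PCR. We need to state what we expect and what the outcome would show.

A quick report would predict that Microviridae will vanish, then declare them truly dominant when they persist. Neither claim is safe. This protocol, direct SISPA (sequence-independent single-primer amplification), captures single-stranded DNA viruses with no separate second-strand synthesis and may share phi29's preference for them.

1. **Predict four fifths or somewhat more.** A forecast of a few percent could be over tenfold too low.
2. **Work out primer carryover.** Concentration times transfer volume over PCR volume gives 2.5 × 4 / 20, or at most 0.5 µM. This could put a second tag on DNA copied by reverse transcriptase, although that explanation is unproven.
3. **Try several donors with both preparations.** Other groups' findings are mixed, and differences between people can obscure differences between workflows. Keep the transfer unchanged, since purification could alter recovery.
4. **Add known amounts of single- and double-stranded control DNA before amplification.** Dividing their read ratio by their input mass ratio estimates each method's preference.
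5. **Base abundance claims on quantitative PCR of unamplified extract.** An ordinary unamplified library is unsuitable because it underrepresents single strands.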